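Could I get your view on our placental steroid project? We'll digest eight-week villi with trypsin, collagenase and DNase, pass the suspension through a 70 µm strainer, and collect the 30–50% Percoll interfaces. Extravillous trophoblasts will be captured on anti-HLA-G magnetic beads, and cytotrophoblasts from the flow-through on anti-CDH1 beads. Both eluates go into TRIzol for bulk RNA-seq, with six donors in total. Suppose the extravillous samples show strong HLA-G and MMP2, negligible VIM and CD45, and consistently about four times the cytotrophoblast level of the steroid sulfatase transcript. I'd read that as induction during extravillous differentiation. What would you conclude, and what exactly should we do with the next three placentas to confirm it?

The inference requires that the sulfatase RNA in each eluate come from the cells named on the tube. Strong HLA-G and MMP2 establish that extravillous trophoblasts are present. Negligible VIM and CD45 make stromal and leukocyte contributions unlikely. Six paired donors make chance an unattractive explanation, and pairing also controls for fetal sex, which could matter for the X-linked STS gene. Digestion stress is shared by both fractions.

None of these checks addresses syncytiotrophoblast, which also lacks VIM and CD45 and is the placenta's dominant site of steroid sulfatase expression. Digestion breaks it into RNA-bearing fragments that can pass a 70 µm strainer and band with trophoblasts in Percoll. Such fragments can adhere to beads or captured cells, and direct lysis in TRIzol includes their RNA.

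Carryover would have to be unequal to produce the difference, and the sequence of captures makes that plausible. The HLA-G beads meet the debris first and recover a relatively scarce population. If syncytial RNA contained fifty times the cytotrophoblast level of STS, an extra contribution of about 6% would yield a fourfold increase. The same procedure could reproduce that bias in every donor.

High CYP19A1, CGB and PSG reads would suggest carryover, but could not assign STS to a cell type. Repeating the isolation for qPCR, immunoblotting or enzyme activity would preserve the ambiguity. Intact tissue resolves it, because cell columns display the differentiation sequence in place.

Induction is unproven, and syncytial carryover is a substantial risk, probably the likelier explanation. Fix intact, column-bearing villi from all three placentas and perform STS single-molecule RNA in situ hybridisation, co-stained for HLA-G and CDH1. Compare signal per cell from villous cytotrophoblasts through to distal columns, scoring syncytium separately as the internal positive control. Accept induction only if signal rises within HLA-G-positive cells in each placenta.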